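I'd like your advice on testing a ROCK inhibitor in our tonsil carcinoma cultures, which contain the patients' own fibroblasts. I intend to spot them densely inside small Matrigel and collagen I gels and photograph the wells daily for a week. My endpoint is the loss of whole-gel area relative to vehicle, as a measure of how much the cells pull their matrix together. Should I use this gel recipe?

Yes, keep the collagen. Small, densely seeded gels like these contract and break down at around five days, spoiling assays that need a stable matrix to measure tumoroid growth or invasion. Your endpoint is the contraction itself, so switching to pure Matrigel would take away the signal you want. Cast identical gels for inhibitor and vehicle, include cell-free wells, and express each gel's daily area as a fraction of its starting area. Record when any gel tears, check cell viability, and compare the area curves up to that point as planned.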